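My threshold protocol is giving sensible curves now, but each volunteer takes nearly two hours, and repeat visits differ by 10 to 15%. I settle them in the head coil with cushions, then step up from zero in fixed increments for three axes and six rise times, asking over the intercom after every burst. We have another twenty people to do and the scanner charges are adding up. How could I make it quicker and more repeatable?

I'd stop ramping from zero, cut to three or four rise times, and replace the intercom with a response button. Most of your time goes on bursts nobody can feel, and those changes should bring a visit down to about 30 to 45 minutes.

Threshold amplitude is close to linear in rise time, so keep your shortest, the longest that reliably stimulates, and one or two between. Refit your existing data with that subset first to check that the slope and intercept hold up.

Start each axis at about 60% of the group mean, lower if anyone has responded there, and later rise times at about 80% of that person's predicted threshold. Climb in 10% steps to first sensation, then halve the bracket twice and confirm. That takes roughly eight to ten bursts per condition. Script them three to five seconds apart, with a hard amplitude cap and the squeeze bulb in hand, and check that your ethics approval covers the change.

Differences of 10 to 15% aren't unusual, but head position is the first thing I'd tighten. Cushions allow a centimetre or so of variation along the bore, which matters in a head gradient. In an asymmetric one, that much movement footward can raise the left-right threshold enough to explain your differences, while changing the others much less. Sensitivity depends on the coil, so see whether your repeats differ most on that axis. Use a firm stop at the crown, set to the deepest position used in practice, and the same pads. Match the glabella's offset from isocentre on a quick localizer to within 2 or 3 mm. Keep arm posture fixed, with hands apart.

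The other likely source is people changing their minds about what counts as a sensation. Read out the same instructions, give a practice run, and vary the condition order between people. Add occasional clearly subthreshold bursts to catch responses to noise or vibration.

Pilot this on two or three previous volunteers, measuring one condition twice without moving them and again after repositioning, preferably on the left-right axis. Scatter while they lie still points to judgement or step size, while extra scatter afterwards points to positioning. If the bracketing proves erratic, average two short ascending runs in 3 to 5% steps.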